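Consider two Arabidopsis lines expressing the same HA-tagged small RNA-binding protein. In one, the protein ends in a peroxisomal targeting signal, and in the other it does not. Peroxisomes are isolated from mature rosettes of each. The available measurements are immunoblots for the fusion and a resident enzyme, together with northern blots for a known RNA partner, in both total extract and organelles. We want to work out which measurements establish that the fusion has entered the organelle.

Take a simple model in which fusion enters at rate J and is lost with rate constant k. Its steady amount inside is P = J/k. If each molecule brings an average of f RNAs, which are lost with rate constant d, the cargo amount is R = fJ/d.

A small P can therefore mean either little import or rapid loss. R does not contain k, so stable cargo can accumulate while its carrier is barely detectable. Meanwhile, cytoplasmic fusion can keep the total extract band strong. HA-tagged carriers can behave this way, although evidence is limited and neither degradation nor export has been demonstrated. Changing antibodies cannot reveal protein that is gone.

Removing the signal sets J near zero, which gives the test. Across parallel biological replicates, require peroxisomal cargo only in the targeted line, with that RNA present in both total extracts and comparable marker recovery. Because P may be small, blot the fusion separately at a higher load than the marker, chosen by a loading series and reported. With f and d unknown, R gives neither affinity nor the fraction imported.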